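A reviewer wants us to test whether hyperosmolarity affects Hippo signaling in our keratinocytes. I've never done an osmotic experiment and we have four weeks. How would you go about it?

I'd do a sorbitol dose and time course, reading out YAP phosphorylation, localization and target genes. Cover both mild and strong stress, because about 100 mM can lower YAP phosphorylation and induce its targets through the WNK-OXSR1 osmosensing pathway, while 200 mM or more tends to raise phosphorylation. Results vary between labs, so check whether this reversal holds in your keratinocytes. Allow one week for a pilot, two for three independent repeats, and one spare.

Dissolve sorbitol at 1 M in your usual medium and filter it. Pilot final concentrations of 0, 50, 100, 200 and 400 mM, which add roughly the same number of mOsm/kg, for 20 minutes and two hours. Check with an osmometer if you can borrow one. Keep one mild and one strong dose with healthy cells, probably 100 mM and 200 or 400 mM, then collect at 20 minutes, one hour and four hours. Base your conclusion on the dose closest to the condition your manuscript concerns, and don't raise it to strengthen a faint effect.

Keep confluence around 50 to 70% and calcium constant, since both strongly affect keratinocyte YAP. If it is already fully nuclear, include confluent cells so you can see activation. Feed the day before and give controls an equal addition of plain medium, because fresh serum or growth factors can move YAP themselves. Lyse or fix immediately, as an isotonic wash can start reversing the response.

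Blot for YAP pS127, total YAP, LATS1 pT1079 and total LATS1. Phospho-p38 confirms that the stress worked, though it may be faint at mild doses, and an hour of latrunculin B at 1 µg/mL provides a positive control for Hippo activation. Stain for YAP at each time, and measure CTGF, CYR61 and ANKRD1 by qPCR at four hours, alongside viability. Don't skip the staining, because strong osmotic stress can activate LATS yet transiently send YAP into the nucleus, so pS127 alone can mislead.

In the repeats, add NaCl as an approximate osmotic match for each dose, using 50 mM per 100 mM sorbitol. Agreement argues for osmolarity over a solute-specific effect, and mannitol can settle a disagreement. If cells detach, shorten the exposure before halving the dose, which could reverse the response. I'd only add LATS1/2 knockdown, or OXSR1 for the mild response, if the reviewer asked for mechanism, in which case order the siRNAs now. If YAP stays unchanged across doses while both controls respond, that is a sound answer to the reviewer too.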